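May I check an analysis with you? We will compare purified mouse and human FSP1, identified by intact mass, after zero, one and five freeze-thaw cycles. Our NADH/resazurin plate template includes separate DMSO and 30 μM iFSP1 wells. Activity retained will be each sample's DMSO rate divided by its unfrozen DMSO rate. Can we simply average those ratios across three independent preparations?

A high dose of a species-selective inhibitor catches my eye, because selectivity in cells can prove limited with isolated proteins. Indeed, iFSP1 inhibits purified mouse FSP1 here, with an IC50 around 13 μM against 0.33 μM for human. Expect both to slow at 30 μM. Telling them apart would call for about 2 μM and calibrated limits.

But that misleads only when a conclusion depends on the inhibited wells. Your identities come from mass, and both terms of your ratio come from wells without inhibitor. Go ahead: calculate blank-corrected ratios within each preparation, then report their mean and spread for each species and cycle count.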